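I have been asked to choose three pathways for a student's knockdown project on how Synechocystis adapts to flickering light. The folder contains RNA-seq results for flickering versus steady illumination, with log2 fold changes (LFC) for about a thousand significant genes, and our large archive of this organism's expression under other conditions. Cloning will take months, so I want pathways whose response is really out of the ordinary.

If I take the biggest movers, I may spend those months on genes that move for everything. I need each gene's transcriptional plasticity first. Using the archive, I'll regress the standard deviation of log2(RPKM + 1) on its mean with LOESS, adding the average fit to each residual. Then I'll LOESS-regress log10|LFC| on log10(plasticity), treating induced and repressed genes separately. My enrichment ranking becomes sign(LFC) × (10^residual + 10^(mean fit for that direction)), giving constrained pathways a chance. Evidence for such hits is still thin, so I'll check them independently before cloning.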